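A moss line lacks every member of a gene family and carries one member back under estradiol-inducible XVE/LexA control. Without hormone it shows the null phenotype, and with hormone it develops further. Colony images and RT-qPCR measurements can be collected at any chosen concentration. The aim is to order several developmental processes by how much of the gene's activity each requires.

Suppose dose d produces activity A(d), and a process appears once A exceeds its threshold. Two processes can be ordered only if a tested dose falls between their thresholds. In moss, the entire rescue can occur below 1 nM β-estradiol, with a doubling separating developmental states. A tenfold step spans log₂(10), or about 3.3 doublings, so it can cross several thresholds together.

It follows that doses should crowd the low end: 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM. This range rests on one construct, so recentre in twofold steps if your transitions lie elsewhere.

Because A saturates at different doses in different lines, add 5 nM and 1 µM before concluding that rescue has levelled off or failed. If 1 µM adds expression or rescue, titrate between 1 nM and 1 µM.

Transcripts cannot simply stand in for A, since RT-qPCR may not resolve low doses. Rank each process by the lowest dose at which it visibly returns. Then calculate fraction restored = transgene transcripts ÷ summed wild-type transcripts of all family members. Even at the plateau, this can remain below one.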